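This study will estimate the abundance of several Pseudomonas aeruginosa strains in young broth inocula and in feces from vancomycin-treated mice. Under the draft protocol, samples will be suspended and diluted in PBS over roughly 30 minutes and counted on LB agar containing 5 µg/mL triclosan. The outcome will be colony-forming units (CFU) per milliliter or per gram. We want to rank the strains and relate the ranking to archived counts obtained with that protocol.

Primary counts will come from Vogel–Bonner minimal (VBM) agar without triclosan. Despite the species' intrinsic resistance, PBS handling followed by LB-triclosan plating lowers culture counts by about a quarter to four-fifths, through an unknown mechanism. Because the loss depends on strain, it can alter a ranking. Evidence in feces is limited, but suggests losses ranging from undetectable to more than tenfold.

1. We will dilute inocula tenfold in series in PBS and plate them on VBM, which recovers cultures as fully as plain LB agar.
2. We will homogenize 10–100 mg of weighed feces in 1 mL PBS, spin for 30 seconds at 1,100 × g, and plate serial PBS dilutions of the supernatant on VBM.
3. Feces from uninoculated mice on the same treatment will undergo identical steps. We will attribute colonies to our strains only after confirming that this background is suppressed.
4. We will calculate CFU/mL as colonies divided by the product of plated volume and dilution fraction. For feces, we will multiply by homogenate volume and divide by sample mass in grams.
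5. To assess the archived comparisons, we will process each strain and spiked fecal sample in both PBS and LB, in three independent runs. Handling times will match the real protocol, since resistance under other conditions does not guarantee recovery here. Full dilution series will go onto both triclosan agar and VBM.
6. If counts match and fall tenfold per dilution, the old protocol will be accepted for those strains and materials. If triclosan counts drop, we will retire it. LB processing, which works for pure cultures but is not established for feces, will be an alternative only where the drop occurs with PBS alone.

We will rank strains on VBM counts and remeasure any archived comparison involving a strain that fails the check.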